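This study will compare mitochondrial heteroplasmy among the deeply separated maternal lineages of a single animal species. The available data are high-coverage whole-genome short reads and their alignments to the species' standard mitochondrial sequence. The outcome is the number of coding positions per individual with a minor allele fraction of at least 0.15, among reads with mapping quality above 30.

All final counts, exclusions and comparisons will use lineage-matched alignments, because a single reference can inflate apparent heteroplasmy in distant lineages despite these thresholds. Existing alignments will supply a coding-region tree for lineage assignment. We will select a complete reference near each lineage's root and map every individual to each separately, holding settings constant. Since evidence for this bias comes from one pipeline, we will measure it by comparing references within lineages using rank tests. Any lineage difference that disappears after matching will be reported as a probable artifact.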